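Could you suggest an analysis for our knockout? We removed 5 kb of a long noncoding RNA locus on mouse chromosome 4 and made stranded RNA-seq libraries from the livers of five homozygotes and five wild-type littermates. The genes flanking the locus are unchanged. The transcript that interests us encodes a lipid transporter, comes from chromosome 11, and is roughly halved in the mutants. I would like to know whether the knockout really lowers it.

Run a standard differential expression analysis on the gene counts. Count uniquely mapped reads on each gene's own strand, normalize the libraries, and fit a negative binomial model with genotype, adding sex and litter where the design allows. Report the transporter's fold change, confidence interval, and adjusted p-value, then confirm it by RT-qPCR in other animals.

Counts can mislead when the responding gene sits near a deletion. Removing termination signals lets surviving promoters, including unannotated ones on either strand, send RNA into the neighbors. That situation calls for inspecting stranded coverage across the interval in both genotypes before interpreting anything. Your transporter, however, is on chromosome 11, and a polymerase traveling along chromosome 4 cannot run into it. The flanking genes are also steady, so nothing suggests a disturbed neighbor acting as a go-between.

If the decrease holds up, conclude that the knockout animals express less of the transporter in liver. Whether the missing RNA is responsible, and how directly it acts, are questions for later experiments.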